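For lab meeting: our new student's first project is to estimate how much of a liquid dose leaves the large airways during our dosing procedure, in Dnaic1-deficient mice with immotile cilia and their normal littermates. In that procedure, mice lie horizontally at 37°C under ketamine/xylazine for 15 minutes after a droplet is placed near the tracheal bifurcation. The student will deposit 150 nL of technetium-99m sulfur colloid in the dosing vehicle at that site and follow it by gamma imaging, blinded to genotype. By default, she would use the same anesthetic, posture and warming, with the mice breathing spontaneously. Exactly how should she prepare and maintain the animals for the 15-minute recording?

I need the recording to tell us how much dose leaves the large airways during our own procedure. My first concern is that ketamine/xylazine can depress breathing and mucociliary transport. It could slow clearance in the normal littermates while having no ciliary beating to suppress in the mutants, narrowing the gap. That would matter for a claim about awake mice, but ours spend these same 15 minutes under this anesthetic when dosed, so any suppression belongs in the answer.

Liquid might also move by gravity, surface spreading or airflow, and retained mucus in the mutants could alter that movement. Again, these things happen during dosing. Tilting, ventilating or suctioning the animals would take me further from the quantity I want. Unequal cooling could affect transport if the mutants are smaller, but the usual warming covers that.

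That leaves what the measurement adds. The tracer is in our dosing vehicle at our usual site, and sulfur colloid is essentially unabsorbed, so I read its movement as physical transport of the dose. With a six-hour half-life, technetium-99m decays by only about 3% in 15 minutes, equally in both genotypes, and routine decay correction removes that. Blinding already guards against biased drawing of the airway region.

I see no appreciable risk that justifies changing her default. She should give our usual ketamine/xylazine dose, keep the usual interval from induction to deposition, place the 150 nL near the bifurcation, and image immediately for 15 minutes with each mouse horizontal, at 37°C and breathing spontaneously, under routine anesthetic monitoring.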